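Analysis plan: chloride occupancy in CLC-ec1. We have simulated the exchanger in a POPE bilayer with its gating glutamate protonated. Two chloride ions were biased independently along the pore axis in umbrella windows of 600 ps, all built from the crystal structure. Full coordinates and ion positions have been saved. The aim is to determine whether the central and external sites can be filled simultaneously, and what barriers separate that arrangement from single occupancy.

The primary analysis will use one ion map per rotamer of F357. Its side chain points away from chloride, but its χ1 torsion couples to the amide that coordinates the ions. Rare flips leave short windows unequilibrated and can erase a doubly occupied minimum despite good positional overlap.

1. We will plot torsions by window for all site-lining residues, including backbone-only contributors, to confirm which flip rarely or follow occupancy.
2. We will repeat the map with χ1 held near −160° and then −70°, using a restraint just stiff enough to stop flips and identical throughout each map. Ion windows will use 0.5 Å spacing and 20 kcal/mol/Å², with separate WHAM analyses.
3. We will compute χ1 profiles with the sites empty, singly filled and doubly filled, using windows every 10° at 20 kcal/mol/rad². Runs started from both rotamers must agree.
4. We will check that any occupancy stabilized by a rotamer also favors that rotamer.

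Each map will be reported as conditional on its rotamer, with its own energy zero. The −70° state rests on simulation and will be described accordingly.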